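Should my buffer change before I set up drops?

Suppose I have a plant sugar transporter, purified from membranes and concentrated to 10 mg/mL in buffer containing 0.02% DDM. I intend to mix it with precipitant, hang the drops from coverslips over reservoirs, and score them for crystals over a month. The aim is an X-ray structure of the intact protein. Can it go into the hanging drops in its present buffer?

Yes. The concern about DDM in hanging droplets comes from proteomics. When microdissected FFPE tissue is digested beneath a Teflon chip and loaded onto Evotips, DDM lowers protein and peptide identifications, although labs differ on this and anyone doing that work should check their own samples.

You are growing crystals of an intact membrane protein, so peptide counts don't come into it. Your transporter needs detergent around its hydrophobic surface to stay soluble, and stripping that away would invite aggregation. Keep the 0.02% DDM and set up your screen as usual.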